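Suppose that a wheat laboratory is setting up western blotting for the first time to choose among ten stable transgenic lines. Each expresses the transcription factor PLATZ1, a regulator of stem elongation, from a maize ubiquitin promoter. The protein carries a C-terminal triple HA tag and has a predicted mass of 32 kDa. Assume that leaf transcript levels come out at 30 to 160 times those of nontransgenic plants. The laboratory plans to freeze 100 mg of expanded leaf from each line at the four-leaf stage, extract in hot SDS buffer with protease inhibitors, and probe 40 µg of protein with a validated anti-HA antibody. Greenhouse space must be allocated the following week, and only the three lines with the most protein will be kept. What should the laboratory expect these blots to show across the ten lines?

Our first expectation would be a band a little above 32 kDa, varying roughly with transcript level. The transcript range among lines is only 160 divided by 30, or about fivefold, so differences in translation or turnover could easily reorder them.

Could the method fail us? Hot SDS should extract a nuclear protein and stop proteolysis quickly, the antibody is validated, and 40 µg is a normal load. Wholesale silencing is also unlikely, given that every line has elevated transcript.

What we have not measured is whether the protein accumulates in expanded leaf. Those fold changes are relative to native expression, which may be tiny in that tissue for a regulator of stem elongation, so even 160-fold could mean a modest amount of message. Transcription factors are also often short-lived, and this one might be stable mainly in growing tissue where its partners are present. The ubiquitin promoter gives us broad transcription, but neither it nor our protease inhibitors can prevent degradation in the living plant.

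We could therefore get faint or empty lanes from perfectly useful lines. Worse, we could get a few weak bands, rank them confidently, and discard seven lines on differences that reflect noise or leaf age. As newcomers to blotting, we would also struggle to tell scarce protein from a poor transfer, with only a week to find out.

So we should plan for weak or undetectable bands in many lines, possibly all ten, and should not expect a dependable ranking from expanded leaf alone. That is an inferred risk, and clear bands remain quite possible, but I would give this blot only about even odds of identifying our best three.

We should go ahead with two precautions. At the same harvest, we take the young, elongating leaf bases and enclosed shoot tissue from a spare plant of each line and blot them alongside the leaves. We also put a known HA-tagged protein on each membrane, so that blank lanes can be interpreted. We then choose on whichever tissue gives clear signals relative to total protein, falling back provisionally on transcript levels if neither does.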